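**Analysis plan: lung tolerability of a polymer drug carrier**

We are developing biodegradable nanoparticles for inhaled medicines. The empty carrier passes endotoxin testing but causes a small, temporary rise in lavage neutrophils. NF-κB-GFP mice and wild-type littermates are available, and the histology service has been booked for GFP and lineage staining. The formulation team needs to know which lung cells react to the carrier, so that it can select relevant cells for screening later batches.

We will classify cells by qPCR of purified fractions, and GFP positivity will not be required. Mild sterile inflammation can leave reporter staining blank in all cell types. A successful LPS control does not remove this risk, because it tests only strong activation. Evidence for the problem is limited and comes from carbon, so we will compare stains with transcripts to see whether it extends to our carrier.

1. **Timing.** Whole-lung qPCR, lavage chemokines and neutrophil counts will locate the peak. Sampling will cover 3, 6, 12 and 24 hours, since transcripts may largely subside within a day. Macrophages will be examined at both early times as well as at the peak.
2. **Groups.** Carrier, time-matched vehicle and LPS groups will each supply at least four independent preparations. A pool counts once. Wild-type animals are sufficient.
3. **Epithelium.** Lungs will be lavaged, perfused and digested with dispase. We will separate CD45-positive leukocytes, deplete fibroblasts from the remainder, and assess purity by pro-surfactant protein C staining.
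4. **Macrophages.** Lavage cells will be sorted to keep neutrophil RNA from imitating macrophage activation.
5. **Targets.** The panel will comprise Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz.
6. **Calculation.** ΔCt is target Ct minus the average of Actb and Hprt. ΔΔCt is treated ΔCt minus vehicle ΔCt for the same population. We will report abundance as 2^(−ΔCt) and fold change as 2^(−ΔΔCt).
7. **Decision.** Consistent induction of several genes will count as a response. A fraction that stays flat throughout but reacts to LPS will be recorded as having no detectable response. Neither carrier uptake nor high baseline expression will qualify.
8. **Reconciliation.** Induced genes should match lavage chemokines. Unexplained whole-lung induction will prompt a search for cells lost in preparation.

Type I cells will be listed as untested. Any claim of NF-κB involvement will need direct evidence such as DNA binding, and any claim that a population initiates inflammation will need depletion or a cell-specific knockout.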